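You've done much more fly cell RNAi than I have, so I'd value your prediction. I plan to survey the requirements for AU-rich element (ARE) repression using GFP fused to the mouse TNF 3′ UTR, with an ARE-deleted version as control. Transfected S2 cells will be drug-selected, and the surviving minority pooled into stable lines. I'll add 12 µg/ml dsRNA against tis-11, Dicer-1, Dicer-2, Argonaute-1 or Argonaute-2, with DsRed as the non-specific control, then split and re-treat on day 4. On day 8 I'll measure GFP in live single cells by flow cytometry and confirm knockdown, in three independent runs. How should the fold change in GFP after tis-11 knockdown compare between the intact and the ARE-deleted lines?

My first expectation is that GFP rises in the intact line and barely moves in the ARE-deleted one. Tis-11 is the fly counterpart of tristetraprolin, which binds AU-rich elements and promotes deadenylation and decay. Removing it should release the TNF reporter from repression, whereas the deleted reporter has little for it to bind. Eight days with two doses should leave enough time for Tis-11 to fall and GFP to accumulate.

What gives me pause is that only a minority of cells survive selection. Could you end up with unusual cells that repress the reporter without a microRNA pathway that the parental cells need? For that to happen, bypassing the pathway would have to help cells survive the drug. But survival depends mainly on taking up, retaining and expressing the resistance plasmid, and most cells die simply because they didn't. I see no reason for that to favour a different mechanism of ARE repression. You're also pooling many independent survivors, which dilutes the oddities of any one clone, and both lines go through the same selection. Even such a bypass would bear mainly on the Dicer-1 and Argonaute-1 results, since Tis-11 recognises the element directly.

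The two pools may well differ in copy number and starting brightness, but dividing each by its own DsRed control takes care of that. The useful comparison is then the intact line's fold change divided by the deleted line's fold change.

So the straightforward prediction holds. I'd expect a clear increase in the intact line, perhaps two- to fourfold as a rough guess, and a value close to one in the ARE-deleted line. I'm much surer of that contrast than of its exact size, and it would show that Tis-11 represses the reporter through the ARE.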